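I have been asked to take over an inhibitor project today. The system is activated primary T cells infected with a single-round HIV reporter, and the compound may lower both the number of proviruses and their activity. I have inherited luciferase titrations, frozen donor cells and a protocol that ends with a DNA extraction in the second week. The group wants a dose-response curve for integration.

My main concern is timing. Expressing cells seem to get outgrown while silent proviruses stay, so waiting could drain copies from my control and erase or reverse the apparent inhibition. I will build the curve from day 3 nested Alu-LTR qPCR, normalized to a single-copy gene and then to vehicle. I will assay the same cultures around day 7 and calculate day 7 over day 3 copies for every dose. The evidence for outgrowth is limited, so this is my check. If retention increases with dose, I will treat late counts as persistence.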